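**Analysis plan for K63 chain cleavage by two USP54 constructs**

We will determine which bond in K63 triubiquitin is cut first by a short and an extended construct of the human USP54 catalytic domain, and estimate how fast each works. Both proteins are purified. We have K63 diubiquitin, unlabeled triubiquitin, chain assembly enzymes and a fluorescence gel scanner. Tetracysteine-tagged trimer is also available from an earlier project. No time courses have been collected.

**Label choice.** We will not use the tetracysteine stock, because its dye, FlAsH, impairs USP54. Rates would be underestimated, extra enzyme would disguise the bias, and no correction factor is established. We will build a TAMRA substrate instead.

1. **Assembly.** We will replace the acceptor ubiquitin's last glycine with a short tail containing one cysteine, restricting it to the proximal position. K63 diubiquitin at 180 µM will be incubated at 37 °C with a tenfold excess of acceptor, E1, UBE2N/UBE2V1 and Mg-ATP until consumed. Cation exchange will isolate the trimer.

2. **Labeling.** The product will react with 1.1 equivalents of TAMRA–maleimide for one hour at room temperature in PBS containing 1 mM TCEP. Quenching with 5 mM DTT will be followed by dialysis and size exclusion.

3. **Validation.** Each construct's concentration will be chosen on unlabeled trimer. Labeled and unlabeled substrates must then behave alike in matched Coomassie assays. Any lag will be investigated with dye-free tagged chains and with unlabeled chains plus free dye, and will not be offset with more enzyme.

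4. **Time courses.** Starting conditions will be 3 µM substrate and 300 nM enzyme in PBS with 5 mM DTT at room temperature. Sampling will span 1–60 minutes, adjusted to include low conversion. We will scan 4–12% Bis-Tris gels for TAMRA before Coomassie staining.

5. **Bond assignment.** Early fluorescent monomer with nonfluorescent dimer will indicate cutting beside the proximal ubiquitin, as expected for USP54. Early fluorescent dimer will indicate the distal bond. Dimer should accumulate because it is a poorer substrate.

6. **Kinetics.** We will fit the remaining trimer fraction to exp(−k_obs·t) and report apparent rates. To estimate kcat/KM, we will monitor fluorescence polarization of 50 nM TAMRA substrate with roughly 0.06–4 µM enzyme, taking the slope of k_obs against enzyme concentration over its linear range.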